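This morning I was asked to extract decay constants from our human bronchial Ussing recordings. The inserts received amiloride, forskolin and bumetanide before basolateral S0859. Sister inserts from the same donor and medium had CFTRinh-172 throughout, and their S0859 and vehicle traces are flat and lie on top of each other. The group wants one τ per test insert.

I would worry about the early points if S0859 produced its brief CFTR-independent rise, attributed tentatively to calcium-activated chloride channels, because that masks the start of the decline. It would show in the sister inserts, though, and those match vehicle. I have nothing to exclude, suppress or subtract.

I'll fit I(t) = I∞ + A·exp(−t/τ) as soon as the bath has mixed, leaving the plateau I∞ and amplitude A free. After inspecting the residuals, I'll report each τ as apparent, since drug access contributes.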